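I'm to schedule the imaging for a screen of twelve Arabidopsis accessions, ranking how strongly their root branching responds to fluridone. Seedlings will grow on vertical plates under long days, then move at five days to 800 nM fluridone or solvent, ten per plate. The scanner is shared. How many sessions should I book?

That depends on what one score contains. Each root will include tissue made before treatment and tissue made during it. If portions of a sample behave differently, merging them drags any local effect toward zero. I'm reminded of mice tested on tones in a drinking chamber: fleeting visits probably aren't attempts to drink, and counting them with the rest makes discrimination look poor.

My case is worse than dilution, because the portions are known to oppose each other. Fluridone adds laterals to existing root, apparently through a passing rise in auxin, and suppresses them on later growth. I could rank a highly responsive accession as indifferent.

So totals won't do, nor will new growth alone, and I can't write off higher density as mere shortening. I need the boundary and a time course. I'll mark every tip at transfer and book five sessions, one that day and one daily through day four. At days three and four I'll record counts and lengths above and below the mark, comparing each zone with its counterpart in that accession's solvent controls.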